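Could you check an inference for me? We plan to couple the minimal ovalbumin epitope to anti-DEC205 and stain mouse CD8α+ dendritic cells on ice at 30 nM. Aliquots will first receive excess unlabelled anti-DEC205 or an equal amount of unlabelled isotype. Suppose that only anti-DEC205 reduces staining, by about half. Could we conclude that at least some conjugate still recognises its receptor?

Your signal comes from a carrier with something attached, so I first asked whether the attachment could produce that result. A passenger can bring affinities of its own, which then get attributed to the carrier. Yours does: this minimal epitope binds dendritic cells even in the cold, including those without DEC205, and leaves staining that receptor blockade can't remove. That would undermine a claim that the conjugate binds only its intended cells.

Your claim, though, rests on the signal that disappears. Both tubes contain the same cells and the same peptide-bearing conjugate, and differ only in whether DEC205 is available. Binding through the peptide is possible in both, so it cannot explain a drop caused specifically by covering the receptor.

So yes. Run the tubes as planned, compare median fluorescence, and report a reproducible drop as evidence that receptor recognition survives coupling.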